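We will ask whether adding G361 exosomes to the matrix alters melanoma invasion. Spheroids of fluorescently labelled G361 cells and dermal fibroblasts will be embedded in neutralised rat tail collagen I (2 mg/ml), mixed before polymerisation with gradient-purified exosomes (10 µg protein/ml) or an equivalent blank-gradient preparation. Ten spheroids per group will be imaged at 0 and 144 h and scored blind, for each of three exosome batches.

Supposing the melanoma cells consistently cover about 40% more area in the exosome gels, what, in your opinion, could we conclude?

The obvious reading is that the exosome preparation promotes melanoma spread through collagen. The blank gradient controls for material carried over from the separation medium, fluorescence distinguishes melanoma cells from fibroblasts, and blind scoring across three batches makes observer bias or one unusual preparation unlikely.

That reading would need revising if embedding destroyed the vesicles, leaving the spheroids exposed only to their debris. This would take something capable of disrupting a small lipid membrane, such as detergent, extreme pH or intense shear. Here the collagen is neutralised, and it sets by gentle self-assembly at physiological salt and temperature, conditions that the far larger and more fragile cells in the same gel survive. Nor should the fibrils crush the vesicles. A 2 mg/ml gel is more than 99% water, with pores of roughly a micrometre or more, whereas exosomes are about 0.1 µm across. Some may stick to the fibrils, but that is part of the matrix exposure you intend to study. There is no good reason to expect substantial damage during gelation.

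The straightforward interpretation holds. With the three batches treated as the independent replicates, you could conclude that adding G361 exosomes to the matrix increases invasive outgrowth of G361 cells in this fibroblast co-culture, measured as about 40% more area covered at six days.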